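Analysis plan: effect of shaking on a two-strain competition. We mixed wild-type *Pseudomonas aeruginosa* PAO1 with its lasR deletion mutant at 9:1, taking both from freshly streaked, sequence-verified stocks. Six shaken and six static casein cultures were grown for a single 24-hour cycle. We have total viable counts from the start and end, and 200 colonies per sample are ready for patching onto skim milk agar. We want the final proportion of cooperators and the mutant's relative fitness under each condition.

A hasty analysis would treat the final share of halo-negative colonies as the mutant's fitness, overlooking its measured starting share and how much the culture grew. The halo itself is a suitable marker here.

Halos mislead when populations have evolved on casein over many transfers. That gives rpoS mutants time to arise and spread. They clear milk normally while relying on their neighbours for a secreted aminopeptidase, so they must be identified separately by their failure to grow on N-acetyl-L-glutamate as the sole nitrogen source. Our cultures contain two verified genotypes grown for one cycle, which leaves new mutants no realistic opportunity to become common. We will therefore use ordinary milk scoring.

1. We will patch the colonies onto quarter-strength LB agar with 4% skim milk, including both parents on every plate.
2. After 18 hours at 37°C, we will score halo-positive patches as wild type and halo-negative patches as lasR mutants. Unclear patches will be repeated with wider spacing.
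3. We will multiply each strain's fraction by the total viable count to obtain its initial and final CFU.
4. For each strain in each culture, we will calculate m = ln(final CFU/initial CFU)/time.
5. We will calculate relative fitness as w = m(mutant)/m(wild type). Provided both strains grew, a value above 1 means that the mutant gained on the producer.
6. We will compare w between shaken and static cultures using Welch's t-test and report the difference with its 95% confidence interval. Each culture counts as one replicate.

The final halo-positive fraction will be reported directly as the proportion of cooperators.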